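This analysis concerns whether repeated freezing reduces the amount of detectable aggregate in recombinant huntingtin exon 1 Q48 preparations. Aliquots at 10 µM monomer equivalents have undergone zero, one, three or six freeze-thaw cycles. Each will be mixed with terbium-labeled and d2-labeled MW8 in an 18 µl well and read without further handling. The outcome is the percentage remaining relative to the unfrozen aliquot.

Samples will be assayed at 500 nM final, a twentyfold overall dilution, with 3 ng MW8-terbium and 30 ng MW8-d2 per well. We will not dilute to low nanomolar levels as a precaution against antigen excess. This TR-FRET pair detects aggregates only from roughly 40 nM to a few micromolar, so such wells would probably read as blank regardless of freezing. Picomolar detection requires the washed electrochemiluminescence format. Because the window is approximate, a preliminary twofold titration must confirm that 500 nM lies high in the proportional region on our reader.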